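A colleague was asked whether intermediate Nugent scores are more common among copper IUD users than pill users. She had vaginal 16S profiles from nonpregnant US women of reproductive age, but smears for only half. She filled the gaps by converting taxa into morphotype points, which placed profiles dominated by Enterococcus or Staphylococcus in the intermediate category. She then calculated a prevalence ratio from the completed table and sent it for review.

Redo the missing categories by community subtype before comparing contraceptives. Enterococcus- and Staphylococcus-dominated samples are likeliest to score 0–3, even though scarce lactobacilli and unscored cocci imply 4–6 on paper. Calling them all intermediate inflates that outcome and can distort the ratio, especially if they are concentrated in one group.

Reconcile taxon names with VALENCIA, then give each profile p the subtype whose centroid q maximizes θ = Σpq / (Σp² + Σq² − Σpq). Examine ambiguous assignments. Separate IV-C2 (Enterococcus) and IV-C4 (Staphylococcus) from the other IV-C subtypes.

Next, use the existing smears, scored blind, to see how each subtype behaves locally and how many women support each estimate. Let those pairs guide the missing values, with low as the leading expectation for C2 and C4.

These subtypes are too rare to supply dependable probabilities. Recalculate the ratio with their missing categories set first to low and then to intermediate, and also report it using observed smears alone. If the conclusion changes, the sequencing data cannot settle the question.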